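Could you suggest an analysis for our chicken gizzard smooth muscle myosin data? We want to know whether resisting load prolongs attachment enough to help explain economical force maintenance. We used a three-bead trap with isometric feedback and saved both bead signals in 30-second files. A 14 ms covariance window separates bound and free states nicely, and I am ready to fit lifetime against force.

Fitting straight away could understate the load sensitivity. During feedback, covariance can briefly reach its unbound value with myosin still attached. These false endings add to the detachment rate, distorting slow rates most, and leave early fragments with baselines taken under load.

Fit two Gaussians to each file's covariance. Find excursions from the unbound mean to the bound mean and back, and time their edges at the threshold of least overlap.

The essential step comes next. Wherever a gap lasts under 28 ms, twice your window, and force on the steered motor bead fails to return to baseline, combine the events on either side. Judge baseline from the mean and noise of long unbound stretches nearby. Require both conditions, or you will swallow true rebindings.

Now remove events under 28 ms and include that cutoff in your fit. Average force with 2 ms trimmed from each end, subtracting the relaxed baseline after final release.

The evidence comes from cardiac myosin, so check your own traces for load persisting across gaps. Report the fraction combined, and refit with other gap limits and without merging.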